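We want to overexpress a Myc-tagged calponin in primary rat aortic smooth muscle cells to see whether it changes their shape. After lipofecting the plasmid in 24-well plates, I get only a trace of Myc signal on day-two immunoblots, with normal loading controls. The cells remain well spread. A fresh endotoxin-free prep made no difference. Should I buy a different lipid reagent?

A band on your blot reflects both how much plasmid enters and how freely the cell expresses it. Primary vascular cells appear to restrict expression by sensing cytosolic DNA through cGAS–STING and TBK1/IKKε. Changing lipids leaves that response intact, so try inhibiting the kinases briefly.

Seed 15,000 cells/cm² in complete medium. The next day, prepare complexes with 100–200 ng DNA per well. Add MRT67307 or BX795 at 2–5 µM immediately before the complexes, which can stay overnight on smooth muscle cells. **Keep the inhibitor present until about 24 hours**, replacing it with any medium change. Then wash, feed without drug, and assay at about 48 hours.

The evidence is limited, so test your rat cells with zero to 5 µM inhibitor at both 100 and 200 ng. Compare blots, count Myc-positive cells, and choose the lowest adequate doses that leave cultures healthy. Match DNA and drug exposure in empty-vector controls, and confirm normal calponin localization and stimulus responses. Verify signaling recovery before any inflammation, autophagy or metabolism experiment.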